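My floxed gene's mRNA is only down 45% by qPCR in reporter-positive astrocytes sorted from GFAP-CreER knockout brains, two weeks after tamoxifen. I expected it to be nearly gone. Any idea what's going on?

Most likely the reporter has recombined in more cells than your gene has. Rosa26 reporters, especially Ai9 and Ai14, recombine very easily, so a brief pulse of CreER activity can turn a cell fluorescent while leaving one or both target alleles intact. Do confirm that the mice are flox/flox, since a heterozygote would give almost exactly your result.

The next possibility is that your qPCR detects a transcript from the deleted allele. If the primers lie outside the floxed exons, they will amplify any shortened message that escapes nonsense-mediated decay. Check this today, and rerun your cDNA with at least one primer inside the deleted region, alongside a no-RT control. If the signal nearly disappears, your deletion is fine, though a truncated protein may still be made.

Contamination is third, and matters most if neighboring cells express the gene more strongly than astrocytes do. Fluorescent astrocyte fragments can stick to other cells and carry them through the gate. Test the cDNA for Cx3cr1, Cldn5, Mog and Snap25, and if these are substantial, improve debris removal and add ACSA-2 staining with a dump channel. Leftover mRNA is unlikely after two weeks.

The deciding experiment is qPCR or droplet digital PCR for the floxed exon in genomic DNA from sorted cells, normalized to an unaffected locus and compared with Cre-negative flox/flox DNA. If about half remains in a clean sort, recombination is incomplete. If it is nearly gone, look to the assay or contaminating RNA. Extract DNA and RNA from the same sort so you can compare them directly.

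For incomplete recombination, give 75 to 100 mg/kg tamoxifen daily for five days, adding a second course a week or two later if you already do that and your protocol allows. Should that fall short, use flox/null mice, which need only one recombination event per cell, with heterozygous controls. Aldh1l1-CreERT2 is the other good option, particularly in cortex, where adult GFAP expression is low.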